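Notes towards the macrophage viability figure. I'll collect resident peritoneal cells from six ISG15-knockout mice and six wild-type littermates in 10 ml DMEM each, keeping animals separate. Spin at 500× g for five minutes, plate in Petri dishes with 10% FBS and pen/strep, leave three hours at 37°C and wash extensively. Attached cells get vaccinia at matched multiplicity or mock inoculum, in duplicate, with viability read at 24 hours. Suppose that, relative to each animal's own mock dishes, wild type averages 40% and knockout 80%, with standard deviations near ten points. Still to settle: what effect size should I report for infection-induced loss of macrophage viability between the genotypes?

The animal is the experimental unit, so I'll average the duplicates and express infected viability relative to that animal's mock value, giving six observations per genotype. This accounts for differences in cell yield, attachment and baseline survival. Wild-type cells lose 60% of their mock viability and knockout cells lose 20%, a difference of 40 percentage points.

Can I attribute that to macrophages, given that peritoneal lavage also contains many B cells and other leukocytes? Three hours of adherence followed by extensive washing removes most of these and typically leaves roughly 90% macrophages. Even if a tenth of the cells were contaminants that all died in one genotype and all survived in the other, they would account for only about ten points. Both genotypes go through the same preparation, so any real contribution should be much smaller. It is reasonable to describe these as adherent peritoneal macrophages.

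With standard deviations near ten points and six mice per group, the standard error of the difference is 10 × √(1/6 + 1/6), or about 5.8 points. Multiplying by a t value of 2.23 for ten degrees of freedom gives a 95% margin of about 13 points. The standardised difference is about four standard deviations, but that is imprecise with twelve animals and less informative than the original scale. The figure should show each mouse, the group means and the difference with its interval.

I'll report that infection-induced loss of macrophage viability at 24 hours was 40 percentage points smaller in ISG15 knockouts than in wild type (95% confidence interval roughly 27 to 53), with losses of 20% and 60% respectively, so the knockout loss was one third as large.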